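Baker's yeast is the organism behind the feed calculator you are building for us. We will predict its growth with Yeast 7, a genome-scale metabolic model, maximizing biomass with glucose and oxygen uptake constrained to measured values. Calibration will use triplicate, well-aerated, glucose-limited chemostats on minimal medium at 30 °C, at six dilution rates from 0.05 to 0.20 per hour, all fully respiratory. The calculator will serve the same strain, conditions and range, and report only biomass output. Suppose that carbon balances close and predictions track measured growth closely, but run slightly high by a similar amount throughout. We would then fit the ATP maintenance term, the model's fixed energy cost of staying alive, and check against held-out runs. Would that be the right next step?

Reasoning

A similar excess at every dilution rate suggests a missing fixed cost. Does maintenance have that shape? In respiratory, glucose-limited growth, glucose uptake is approximately growth divided by the maximum yield, plus a constant for maintenance. Underestimating that constant raises predicted growth equally throughout, whereas a wrong yield gives an error that increases with growth. Across a fourfold range in triplicate, those patterns should be distinguishable, and the one described fits maintenance.

What if the cultures were not quite fully respiratory? A little fermentation would divert carbon and lower the biomass. But it should appear mainly at the highest dilution rate, bending the errors upward there. The offset is steady, the carbon balances close and oxygen uptake is measured, which leaves little room for it.

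Could the fitted term absorb something else, such as slightly wrong respiratory efficiency or biomass composition? It could, and with both uptakes constrained, the model might send a little spare carbon into a by-product to balance its electrons. That would matter if the calculator reported secretion or internal fluxes, or if anyone treated the fitted value as a physiological measurement. It reports only biomass, however, and the held-out runs test exactly that output.

Is maintenance really constant? It varies with temperature, stress and very slow growth, but the strain, conditions and range will stay the same. Its influence is greatest at 0.05 per hour. Even if it took a fifth of the energy budget there and varied by a tenth, the effect on growth would be around two percent, shrinking at higher rates. These are steady-state predictions, so nothing compounds that error over time.

Yes, fitting the ATP maintenance term and checking against held-out runs is the right next step. I am confident that it suits this calculator, so go ahead as planned.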